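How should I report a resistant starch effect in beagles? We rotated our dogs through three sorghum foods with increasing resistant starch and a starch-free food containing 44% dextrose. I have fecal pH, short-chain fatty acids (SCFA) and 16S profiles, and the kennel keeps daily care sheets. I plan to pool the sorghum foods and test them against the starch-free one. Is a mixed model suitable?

Check stool quality on each diet before fitting anything. That much dextrose can cause diarrhea, probably by drawing water into the gut. A sick control can have high pH, low SCFA and altered microbiota, making any starch look prebiotic.

From the care sheets, tabulate stool score, intake and weight change, and add fecal dry matter. You want scores of 3.5–4, where 1 is liquid and 5 is hard. Divide wet SCFA by the dry matter fraction, remembering that this corrects only dilution.

Then run your mixed model with every pairwise contrast, without pooling. If the sorghum foods resemble each other and all differ similarly from the control, suspect the control. If it caused diarrhea, report that as the likely source of the gap and refit using only tolerated foods. At low levels, even a fourfold range of resistant starch may barely move total SCFA or microbiota, although other doses might.

Results vary between labs, so let your own sheets decide. If nobody recorded stools, say that diarrhea remains a likely explanation.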